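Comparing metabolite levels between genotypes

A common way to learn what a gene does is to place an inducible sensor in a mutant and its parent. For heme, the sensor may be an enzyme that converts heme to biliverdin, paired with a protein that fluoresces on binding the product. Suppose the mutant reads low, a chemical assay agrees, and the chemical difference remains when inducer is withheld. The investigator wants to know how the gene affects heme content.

These observations establish a deficit only in cells carrying the sensor. Uninduced cells may still make some enzyme, and consuming heme can disturb each genotype differently. Chemistry then faithfully confirms an altered state. With the sensor absent, the deficit may persist, vanish or become an excess. How often it reverses is unknown.

To find out, grow both genotypes without the sensor, in parallel with induced and uninduced cultures. Measure heme chemically, normalize to biomass, and divide mutant by parent in each condition. Only the sensor-free ratio estimates the effect of the mutation itself.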